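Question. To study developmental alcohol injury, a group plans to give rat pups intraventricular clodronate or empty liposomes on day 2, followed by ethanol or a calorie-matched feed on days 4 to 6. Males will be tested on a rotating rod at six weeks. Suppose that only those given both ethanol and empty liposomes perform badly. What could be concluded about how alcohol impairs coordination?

Model answer. The sole impaired group has received two things that can act on the suspected cells, although one is labelled a control. An earlier disturbance can change a cell's response to a later one, even when it has no behavioral effect itself. Normal performance in ethanol-free controls therefore doesn't clear the vehicle.

Empty liposomes can alter neonatal microglia, and injection is a further challenge. Either might make this ethanol dose damaging, though that is only a hypothesis. Depletion would then protect against the combination, and the contribution of alcohol alone would be overstated.

The defensible conclusion is that ethanol impaired males given empty liposomes, that clodronate prevented this, and that the impairment may require liposomes or the procedure. To go further, add saline-injected and uninjected pups on both feeds, and compare the ethanol effect across all four treatments using interaction contrasts. Microglial involvement in the effect of alcohol alone is supported if the impairment is similar in uninjected, saline and empty liposome males, and smaller after clodronate.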